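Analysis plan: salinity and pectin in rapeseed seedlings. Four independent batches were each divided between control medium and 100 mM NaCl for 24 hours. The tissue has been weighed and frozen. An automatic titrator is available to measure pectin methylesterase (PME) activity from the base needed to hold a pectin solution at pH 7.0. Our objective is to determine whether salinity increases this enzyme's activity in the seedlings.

Salt appears to stimulate existing PME, so extracts titrated in one common solution could look alike despite a real effect. We will therefore extract with 500 mM KCl, avoiding NaCl, and titrate equal portions of each extract with and without 100 mM NaCl in the vessel. The primary outcome is the paired difference in blank-corrected rates. We will separately compare treated and control extracts without added salt, and probe wall pectin for de-esterification with antibody 2F4. Stimulation in the vessel, unchanged extractable activity and stronger wall labeling would support, without proving, activation inside seedlings.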